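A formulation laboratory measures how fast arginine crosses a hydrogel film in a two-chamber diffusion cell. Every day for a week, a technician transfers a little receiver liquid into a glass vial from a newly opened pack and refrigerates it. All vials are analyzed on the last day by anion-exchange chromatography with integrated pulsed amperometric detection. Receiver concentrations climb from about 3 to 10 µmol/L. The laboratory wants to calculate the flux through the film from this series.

The flux follows from the slope of concentration against time, so we need to know everything that contributes to that slope.

First, write the true concentration during steady transport as C(t) = C₀ + mt, allowing for withdrawn liquid. For receiver volume V and film area A, the flux is J = mV/A.

Second, consider the container. One might expect glass to remove arginine, but unwashed glass produces an extra peak that the column does not separate from this barely retained amino acid. Call its arginine equivalent b(a), where a is the time spent in the vial. It grows from roughly half a micromole per liter to two or three over a cold week. This estimate has a narrow basis, and the responsible substance is unidentified.

Third, note that a sample drawn on day t and analyzed on day T has age T − t. Its reading is

R(t) ≈ C₀ + mt + b(T − t).

Fourth, approximate the growth as b(a) = b₀ + ga, purely to see its effect. Substitution gives

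R(t) ≈ (C₀ + b₀ + gT) + (m − g)t.

The fitted slope is thus m − g. The earliest samples gain the most, so the flux comes out too low even though the readings are too high. With g near 0.3 µmol/L per day, the loss could be about a fifth here. Subtracting one fresh blank changes only the intercept.

Fifth, measure b directly. Fill vials from the same pack with pure water on each sampling day, refrigerate them alongside the samples, and analyze everything against fresh standards in polypropylene. This also shows whether the growth is really linear.

Sixth, compare each blank with its sample. The bias is about 100b/C percent, so a 5% limit requires C > 20b.

Finally, if samples fail, repeat the experiment with polypropylene for samples, standards, and blanks, and calculate J from the new slope. Washed glass is a fallback, but it needs its own stored blanks because washing has not been shown to protect during storage.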